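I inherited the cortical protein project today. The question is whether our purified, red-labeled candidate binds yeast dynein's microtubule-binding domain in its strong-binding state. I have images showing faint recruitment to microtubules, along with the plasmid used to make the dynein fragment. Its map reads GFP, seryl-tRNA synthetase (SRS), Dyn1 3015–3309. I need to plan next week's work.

My first instinct is to raise the fusion concentration. But these boundaries give weak, 89:82-like behavior, so recruitment could stay low even at matched microtubule occupancy. I need a different construct.

I'll graft 3097–3220 onto the SRS coiled coil without linkers. Its microtubule Kd should be near 1 µM, roughly ninefold lower, though I'll titrate both because that ratio is uncertain. What if our candidate touches the stalk? Then I'll use 3019–3309, since dropping four residues gives the 85:82 register, and cross-link it through K3077C/A3250C, keeping every buffer non-reducing.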